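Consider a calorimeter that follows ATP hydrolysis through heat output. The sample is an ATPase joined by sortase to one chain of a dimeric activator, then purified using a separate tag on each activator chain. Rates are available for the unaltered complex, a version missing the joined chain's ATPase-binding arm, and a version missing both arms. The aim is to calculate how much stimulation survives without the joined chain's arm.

The natural calculation is R = (single deletion − double deletion)/(unaltered − double deletion), with R near one taken to mean that the arm is unnecessary. To see when that follows, consider where the heat originates.

Purification selects paired chains at one moment. If the arm's grip on the ATPase stabilizes the pair, deleting it can release the unjoined chain despite an unaltered dimer interface. When a fraction d of complexes at concentration C separates, up to dC/2 of wild-type homodimer forms.

The calorimeter sums all hydrolysis, so the rate per ATPase is:

v(observed) = (1 − d) × v(intact) + d × v(disassembled).

Free dimers may stimulate the disassembled population, raising the last term. A high R is then compatible with a low v(intact). The observed rate reliably gives v(intact) only when d is near zero.

Establish that condition for every construct by size exclusion with multiangle light scattering in the calorimetry buffer at the cell temperature. Interpret R only for single species of the proper mass. The degree of rescue cannot be assumed, so probe it by titrating wild-type dimer into the armless complex.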